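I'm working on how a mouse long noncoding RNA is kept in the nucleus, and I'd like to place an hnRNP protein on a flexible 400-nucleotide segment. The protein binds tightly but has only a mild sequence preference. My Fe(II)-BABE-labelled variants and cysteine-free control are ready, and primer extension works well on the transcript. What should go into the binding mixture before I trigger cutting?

Include 9% splicing-competent nuclear extract, 1 mM ATP and 20 mM creatine phosphate, with 0.1 µM RNA and either 0.9 or 1.2 µM conjugate. Buffer alone seems safer because extract absorbs radicals, but it leaves your protein free to cut from incidental sites along the segment. Nuclear proteins probably compete for those positions, letting preferred contacts stand out. Support comes from just one protein–RNA pair, so prepare tubes without extract as well. Give each condition its own mock-conjugated cysteine-free control, and adopt the one whose cuts consistently rise furthest above it.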